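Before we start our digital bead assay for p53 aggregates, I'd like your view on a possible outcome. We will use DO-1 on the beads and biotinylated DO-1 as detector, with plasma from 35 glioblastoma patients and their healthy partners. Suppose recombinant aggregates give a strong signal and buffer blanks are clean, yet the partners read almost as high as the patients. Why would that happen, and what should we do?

That pair can behave exactly so in plasma, however good it looks on purified protein, and the cause is unsettled. DO-1 ignores conformation, and a sandwich built from one antibody can count anything bearing two accessible copies of its epitope. Normal p53 dimers and tetramers may therefore contribute. Alternatively, anti-mouse antibodies in plasma may link bead to detector. Your blanks and recombinant standard would reveal neither.

To investigate, rerun a few high partner samples with excess non-immune mouse IgG. Separately, run them on beads carrying an irrelevant antibody of the same isotype. Loss of signal with IgG, or a similar signal on irrelevant beads, means you should improve blocking and repeat the comparison. If neither occurs, native oligomers are more plausible, but fractionate the plasma by size before saying so.

You needn't settle the cause to get a better assay. Detection with biotinylated PAb240, which binds a site exposed when p53 unfolds, distinguishes glioblastoma from control plasma much better. Patient signal falls about sixfold, and the odd control stays high. Keep your DO-1 beads and change the detector to PAb240.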